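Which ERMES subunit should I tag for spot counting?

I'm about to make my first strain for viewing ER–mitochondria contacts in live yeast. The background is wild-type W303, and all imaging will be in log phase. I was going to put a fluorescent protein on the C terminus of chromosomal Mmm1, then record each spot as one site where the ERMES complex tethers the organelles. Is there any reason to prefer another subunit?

Best answer: An Mmm1 spot is not always a contact. In W303 carrying C-terminally tagged Mmm1, around a quarter of cells have spots that are off the mitochondria and show no detectable partner subunits. This happens with more than one tag, including at the chromosomal locus, and the culture can look perfectly healthy.

Put your C-terminal tag on Mdm12 or Mdm34 at the native locus, and include a mitochondrial marker. Either gives counts similar to Mmm1. Under your conditions, Mdm12 spots remain on mitochondria together with their partners, so you can treat them as ERMES sites. Should you ever borrow an Mmm1 strain, compare its spots with mitochondria in single slices of whole-cell stacks before calling them contacts.

Comment: Odd! Does anyone know what makes Mmm1 do that?

Reply: The cause is unsettled. The spots might be useless aggregates, a sign of stress, or Mmm1 doing a job outside ERMES. Under any of those explanations, a spot away from mitochondria cannot be a contact with them. Make the Mdm12 strain.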